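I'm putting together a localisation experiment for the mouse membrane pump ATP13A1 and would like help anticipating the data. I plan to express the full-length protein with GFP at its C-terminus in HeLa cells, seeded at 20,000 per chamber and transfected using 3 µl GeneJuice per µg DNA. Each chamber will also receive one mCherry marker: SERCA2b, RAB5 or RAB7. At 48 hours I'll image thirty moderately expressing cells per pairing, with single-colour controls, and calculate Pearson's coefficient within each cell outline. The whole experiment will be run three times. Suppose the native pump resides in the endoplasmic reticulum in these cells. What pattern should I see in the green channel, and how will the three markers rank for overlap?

The tag is the first thing I would consider, since C-terminal GFP could cover a retrieval signal or disturb folding. To change your ranking, it would have to send much of the pump to endosomes. That seems unlikely for a large multipass ER protein with GFP on its cytosolic tail, and misfolding would usually retain it in the ER anyway. GFP can also self-associate and stack ER membranes into whorls, but mainly at high expression, which your cell selection avoids.

The other added materials could contribute puncta. Transfection complexes enter endosomes, and mCherry survives in lysosomes where GFP is quenched, so some red-only dots may appear by 48 hours. Overexpressed RABs can also enlarge endosomes. At your ordinary GeneJuice ratio and moderate expression, these effects should only nudge the coefficients.

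The cell outline matters somewhat more. Both channels share a dark nucleus and a thick, bright perinuclear region, and endosomes contact ER below optical resolution. This will give the RABs some positive correlation, but should not rival two proteins tracing the same tubules.

You should see a green network of tubules extending to the cell edge, denser sheets near the nucleus and a nuclear envelope rim, with no clear plasma membrane outline. SERCA2b should rank clearly first, with a Pearson's coefficient of roughly 0.7 to 0.9. RAB5 and RAB7 should both be much lower, roughly 0.1 to 0.5. RAB7 may edge ahead through perinuclear crowding, but that would not indicate late endosomal residence.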